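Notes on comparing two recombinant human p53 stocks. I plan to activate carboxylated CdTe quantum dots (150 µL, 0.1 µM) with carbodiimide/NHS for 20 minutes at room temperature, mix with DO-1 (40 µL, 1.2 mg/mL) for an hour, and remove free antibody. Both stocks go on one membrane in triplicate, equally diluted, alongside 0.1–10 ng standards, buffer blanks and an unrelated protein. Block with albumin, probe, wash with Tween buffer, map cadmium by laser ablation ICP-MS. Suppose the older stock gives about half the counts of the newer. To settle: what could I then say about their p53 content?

The first consideration is whether the coupling yields enough working probe. The reaction contains 15 pmol of quantum dots and 48 µg of antibody, roughly 320 pmol, or about twenty antibodies per dot. NHS esters survive for tens of minutes to hours near neutral pH, so the timing is reasonable. Leftover antibody would compete strongly, but it is removed. Modest crosslinking or incomplete coupling would affect standards and both stocks alike, without creating a twofold difference.

The next is whether anything runs out or saturates. A 10 ng spot contains roughly 0.2 pmol of p53 monomer, and the whole membrane probably carries 1 to 3 pmol, only part of it accessible. Even 50% recovery of the dots leaves a severalfold excess. Membrane capacity is roughly a microgram per square millimetre, far above these loads. Local crowding of dots could flatten the upper response, making the true difference greater than the count difference, but the accompanying standards would reveal that and allow for it. The blanks and unrelated protein cover nonspecific cadmium binding.

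Finally, DO-1 recognises a short linear sequence near the N-terminus. Unfolding alone should therefore cost little signal, whereas clipping of that end or burial in aggregates could lower it without removing all the protein. About half the epitopes would have to be affected to explain the whole result. That is possible in an aged stock, but it would still be a real loss of detectable p53.

Provided both blank-corrected signals lie on the proportional part of the standard curve, the older stock contains about half as much DO-1-reactive p53 per unit volume as the newer. The result does not establish how much is folded or active, or whether the difference arose from starting concentration, tube adsorption, aggregation or degradation. A stained SDS gel would help separate lower content from clipping if the cause matters.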